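How much does a deletion really delete? I have been reading about a DNA-copying enzyme whose customary loop deletion also takes a hinge residue that touches DNA. The loop gets blamed for the lost activity, yet returning that residue restores it.

Likewise, a mutation used to detach the gene regulator YAP from its partner TEAD also loosens a second partner, SRF. Responses vanish in mammary cells, and TEAD wrongly looks necessary. Each tool hits two things while its user counts one.

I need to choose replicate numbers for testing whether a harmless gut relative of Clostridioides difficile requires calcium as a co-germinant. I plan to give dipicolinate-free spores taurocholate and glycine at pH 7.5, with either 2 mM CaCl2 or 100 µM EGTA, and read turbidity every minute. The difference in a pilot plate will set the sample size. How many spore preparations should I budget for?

My negative condition removes an entire ingredient to test one of its jobs, so any other job would be charged to that one. EGTA is my oversized deletion, and a background need for calcium would be my hinge. I could get an inflated difference, budget too few preparations, and reproducibly misidentify an essential signal.

In C. difficile, germination appears to need low-micromolar calcium, probably as a cofactor, far below co-germinant levels. For this relative that is only a suspicion. I will therefore base the sample size on 2 mM versus no added calcium, in untreated buffer. Separate wells will span 0–50 µM EGTA. At the lowest blocking dose, if there is one, I will compare no addition, EGTA, equimolar CaCl2 and both. A trace requirement should show as rescue by calcium that does not stimulate alone.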